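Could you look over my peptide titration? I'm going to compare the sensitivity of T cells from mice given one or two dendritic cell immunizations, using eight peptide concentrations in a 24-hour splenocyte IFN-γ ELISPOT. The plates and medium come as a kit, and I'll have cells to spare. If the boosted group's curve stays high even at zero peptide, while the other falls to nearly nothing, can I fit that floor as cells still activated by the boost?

That floor alone would not justify it. A kit's medium can give high zero-peptide counts in one immunization group even when another falls cleanly to baseline.

Before fitting, take boosted and singly immunized samples and plate each in both the supplied medium and base RPMI without serum. Give them 24 hours with either no peptide or 20 µg/mL. If the floor drops only in RPMI and the peptide still draws a response, report a medium-dependent floor without assigning it to activation in the mouse. Then run both groups' full titrations in RPMI and fit those curves.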